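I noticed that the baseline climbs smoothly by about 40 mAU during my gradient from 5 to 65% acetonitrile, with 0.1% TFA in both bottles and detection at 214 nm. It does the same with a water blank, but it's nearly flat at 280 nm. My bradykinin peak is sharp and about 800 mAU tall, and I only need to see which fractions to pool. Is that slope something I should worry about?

No, that slope is normal. TFA absorbs at 214 nm, and its absorbance changes as the acetonitrile rises. It barely absorbs at 280 nm, so your flat trace there and the matching blank both fit. A sharp 800 mAU peak is easy to cut against 40 mAU of drift.

- Keep collecting at 214 nm, since bradykinin gives almost no signal at 280 nm.
- Pool the center of the peak, judging from the local baseline, and keep any shoulders separate.
- Allow for the delay between the detector and the collector, and save neighboring tubes until you have checked the pool.

If you ever want a flatter trace for a figure, subtract the blank or use about 0.085% TFA in the acetonitrile bottle.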